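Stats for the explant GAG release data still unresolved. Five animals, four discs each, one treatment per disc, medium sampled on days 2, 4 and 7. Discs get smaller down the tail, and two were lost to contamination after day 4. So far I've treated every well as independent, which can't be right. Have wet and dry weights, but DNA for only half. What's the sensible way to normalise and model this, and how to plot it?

Normalise to dry weight and fit a mixed model, with repeated samples nested within discs and discs within animals. Keep DNA as a check on the half that have it.

1. Convert concentrations to µg GAG using medium volume, after subtracting the medium blank. Correct for carryover if changes were partial, then divide by dry weight, since wet weight shifts with swelling.

2. Analyse release per day for each interval, as the intervals differ and cumulative values are inherently correlated.

3. In R, with day as a factor, use lmer(log(rate) ~ treatment * day + position + (1 | animal/disc)). Numeric tail position allows for smaller discs releasing more per mg. If each treatment always came from the same level, no model can separate the two, so state that limitation.

4. Keep the lost discs' day 2 and 4 values unless contamination was already suspected. The model handles the missing day 7.

5. Compare treatments with control in emmeans, using Kenward-Roger degrees of freedom and Dunnett adjustment, and report ratios with 95% confidence intervals.

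Plot cumulative µg GAG per mg against day, one panel per treatment, with a thin line per animal and the lost discs stopping at day 4. Put the model's ratios alongside, and give n as five animals.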